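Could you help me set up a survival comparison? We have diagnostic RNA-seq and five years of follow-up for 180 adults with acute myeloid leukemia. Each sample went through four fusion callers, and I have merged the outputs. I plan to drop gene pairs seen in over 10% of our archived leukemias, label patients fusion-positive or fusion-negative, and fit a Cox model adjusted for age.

Fix the labels before fitting anything. In a merged archive, one noisy caller can make a real driver look common, so its carriers get labeled negative. Recover caller identities for both cohort and archive. First require two callers to agree within a sample, tuning this against confirmed cases. Then calculate frequency as archived patients meeting that requirement divided by patients analyzed. Keep the cutoff comfortably above your commonest driver's prevalence. This way of counting has had little validation, so check that confirmed fusions survive, with each patient excluded from the archive.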